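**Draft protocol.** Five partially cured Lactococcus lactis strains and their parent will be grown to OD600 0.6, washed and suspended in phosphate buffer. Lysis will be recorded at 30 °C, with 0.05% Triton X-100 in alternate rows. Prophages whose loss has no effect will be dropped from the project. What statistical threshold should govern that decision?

**Comments.** This discards candidates without testing them under moderate stress, where hidden weaknesses tend to emerge. Colon cell sheets on standard membranes, for example, look sound until they face bacteria and oxygen loss.

Here, plain buffer may produce too little lysis to distinguish strains, while Triton can obscure differences, possibly by acting on membranes. Any threshold could then eliminate a relevant prophage. Evidence from one strain family favours warming, so revise as follows.

1. Split at least three independent cultures per strain between 30 and 37 °C, each with and without Triton.
2. Specify detergent-free 37 °C as a main comparison.
3. Judge gaps against variation between cultures within each condition.
4. Drop a prophage only if appreciable lysis in warm, plain buffer shows no gap on two days.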